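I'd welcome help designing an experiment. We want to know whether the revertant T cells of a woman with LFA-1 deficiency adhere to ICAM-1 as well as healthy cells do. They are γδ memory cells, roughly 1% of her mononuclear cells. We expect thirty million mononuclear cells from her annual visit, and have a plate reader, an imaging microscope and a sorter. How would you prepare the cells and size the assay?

With so few cells, your choice of assay turns on whether you can make more of them. It is easy to assume that the genetically healthiest cells in a sample will grow best, but the capacity to divide also depends on a cell's past. Those that have lost it contribute ever less as a culture grows.

Your patient's revertants may well be in that state. Experience is limited to a few patients, but such memory cells fail to proliferate with either CD3/CD28 or phytohemagglutinin, perhaps because years of expansion have driven them to terminal differentiation. Their deficient neighbours multiply normally. A line grown to fill plates would be almost wholly deficient, and its poor adhesion could be mistaken for a useless repair. You would also have spent a year's sample.

Build the experiment around uncultured cells. You will have about 300,000 revertants before sorting losses, and shouldn't count on increasing that number even once they are pure. Sort positive and negative cells with a nonblocking antibody, along with matching γδ memory cells from a healthy donor. Set aside a few thousand of each for direct sequencing. Then count adherent cells by microscopy in small ICAM-1-coated wells, using a few thousand per well, on the day of the draw.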